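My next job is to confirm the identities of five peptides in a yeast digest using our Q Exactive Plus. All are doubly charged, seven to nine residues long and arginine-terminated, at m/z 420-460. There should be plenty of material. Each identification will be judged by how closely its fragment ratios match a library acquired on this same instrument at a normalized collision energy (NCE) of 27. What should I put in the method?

If I needed maximum signal from peptides like these, I would start at a direct collision energy of 10 and work upward in twos, since they usually peak at 10-12 on this machine. But my test is agreement with a library recorded at NCE 27. Fragment ratios change with energy, so lowering it could make a correct peptide match poorly even while its peaks grew. What I need is to reproduce the library's conditions. I will acquire all five at NCE 27, check that their fragments coelute, and score the matches as usual.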